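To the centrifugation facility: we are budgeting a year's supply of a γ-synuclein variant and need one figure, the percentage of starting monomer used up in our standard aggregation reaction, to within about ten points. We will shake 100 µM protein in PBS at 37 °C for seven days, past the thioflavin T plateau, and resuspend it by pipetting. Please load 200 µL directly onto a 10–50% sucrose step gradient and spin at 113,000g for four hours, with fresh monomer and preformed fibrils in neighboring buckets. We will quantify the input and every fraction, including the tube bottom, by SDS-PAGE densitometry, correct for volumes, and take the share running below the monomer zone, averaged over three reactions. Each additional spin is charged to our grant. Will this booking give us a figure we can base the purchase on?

The figure depends on unused monomer staying near the top while converted protein moves below it. A disordered synuclein monomer has a typical sedimentation coefficient of about 1 S, so four hours at 113,000g should move it only a couple of millimeters, with some spreading by diffusion. Fibrils sediment far faster and will enter the dense layers or pellet. Either destination counts, because the tube bottom is included, and the fresh monomer tube sets the boundary directly.

Fibrils leaving the load zone also leave behind the monomer with which they were equilibrated, so they could begin to dissociate. However, release from fibril ends is usually slow, and a subunit shed deep in the gradient cannot diffuse back to the top in four hours. It would still be counted as converted. Substantial early breakdown should show in the preformed fibril tube.

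Very small oligomers could overlap the monomer zone, but after a week of shaking, beyond the plateau, nothing suggests that they hold enough mass to breach a ten point tolerance. Nor does the method assume that the plateau means complete conversion, since remaining monomer is measured. Clumps could make sampling uneven, but resuspension, direct loading without a clearing spin and three reactions address that.

At the gel, fibrils must come apart to be counted. Synuclein fibrils generally do so largely on heating in SDS sample buffer, and comparison of the summed fractions with the input will expose important losses to tube walls or faint bands. Differences in fraction volume are already corrected.

The booking can go ahead as written, with no additional spins. Confidence is fairly high that the mean share below the monomer zone will give consumption to within about ten points and provide a sound basis for the purchase.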